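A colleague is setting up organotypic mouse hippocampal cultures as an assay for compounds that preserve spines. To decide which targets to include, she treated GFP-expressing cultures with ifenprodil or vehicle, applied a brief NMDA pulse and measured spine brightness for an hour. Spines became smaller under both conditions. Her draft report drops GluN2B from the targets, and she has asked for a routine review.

Keep GluN2B as a candidate and retest it with 2 µM conantokin-G, applied for 40 minutes beforehand and during all imaging. This peptide competes at the subunit's glutamate site, where the shrinkage signal starts.

Ifenprodil occupies the same amino-terminal site as Ro 25-6981, which leaves shrinkage intact even when NMDA receptor current falls by half. Since bound agonist can signal through the GluN2B tail without ion flow, the ifenprodil result cannot exclude this target.

The repeat should include vehicle controls, a 30-minute baseline and the same NMDA pulse. Express corrected spine fluorescence relative to baseline, reject runs with over 7% fitted baseline drift, and compare treatments at 50–60 minutes, counting donor animals as replicates.

This approach rests on acute slices from roughly month-old mice, so it needs verifying in cultures. D-APV should stop shrinkage and MK-801 should leave it. If MK-801 stops it too, current probably matters here, and the ifenprodil result deserves more weight. If conantokin-G protects spines, seek genetic confirmation before committing to the target, because its selectivity remains incompletely defined.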